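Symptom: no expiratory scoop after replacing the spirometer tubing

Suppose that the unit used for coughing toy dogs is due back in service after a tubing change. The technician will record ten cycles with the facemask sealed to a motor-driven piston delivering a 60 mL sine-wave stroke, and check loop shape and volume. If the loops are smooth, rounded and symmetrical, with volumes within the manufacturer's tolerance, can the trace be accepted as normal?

A hasty verdict of "no scoop, so no obstruction" gets one group of patients wrong. Awake small dogs with severe bronchomalacia and expiratory effort expel air rapidly and then linger at very low flow, without a scooped or flattened curve. That late phase shifts so little volume that the loop conceals it, which is why a coughing dog's breaths are also measured against time. Abdominal effort followed by airway flow limitation is one possible cause, and active emptying followed by a near-pause is another.

This trace, however, comes from a piston delivering a sine wave. The motor sets the flow throughout the stroke. There are no abdominal muscles to force early emptying, no bronchi to collapse and no pause before the next cycle, so neither process can occur. A rounded, symmetrical loop is exactly what this input should produce, and the correct volume shows that the unit is measuring the stroke properly.

Accept the trace as normal, log the tubing change and return the spirometer to service.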